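A soybean lectin grips sugar chains ending in GalNAc, and loses its hold once fucose is added. Plant engineers may therefore read lost binding as successful addition. Yet chains with no GalNAc also escape it, so conversion is overestimated.

Dye measurements on virus-like particles can mislead too. Vesicles that accompany the particles through purification may carry most of the label, making the particles seem well labelled. In each case, something besides the target gives the same readout.

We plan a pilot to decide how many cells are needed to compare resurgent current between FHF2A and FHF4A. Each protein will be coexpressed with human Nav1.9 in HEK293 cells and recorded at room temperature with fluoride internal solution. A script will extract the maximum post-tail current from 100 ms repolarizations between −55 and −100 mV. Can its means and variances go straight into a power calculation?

The script accepts current from any source, so its output can exceed the component of interest.

| Readout | Target | Also counted |
|---|---|---|
| Lost binding | Fucose-modified GalNAc chains | Chains lacking GalNAc |
| Bulk dye | Labelled particles | Labelled vesicles |
| Maximum current | Resurgence | Slow, persistent current |

The slow current occurs without FHFs and is probably window current, from channels recovering and reopening. Wherever it sets the maximum, resurgence is overstated and the sample size is calculated for the wrong quantity. More cells won't repair that.

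In Nav1.9, FHF-mediated resurgence peaks about 2 ms after repolarization, while the slow current takes tens of milliseconds to grow. Separate them before estimating anything:

- Include cells without FHF in the pilot.
- Fix a window from the decay of their tails, about 4 ms or earlier, to just before the slow rise.
- Normalize its largest leak-subtracted current to the peak transient near −30 mV.
- Base the power calculation on those values, without subtracting end-of-step current.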